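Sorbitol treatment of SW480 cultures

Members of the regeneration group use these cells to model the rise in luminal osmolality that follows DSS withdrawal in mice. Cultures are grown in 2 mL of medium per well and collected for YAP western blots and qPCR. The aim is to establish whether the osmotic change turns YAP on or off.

1. Add 222 µL of 1 M sorbitol in medium, or plain medium for controls, because healing colon's rise corresponds to just 0.1 M.
2. Keep to that dose. Standard treatments of at least 0.2 M reverse the response and raise YAP phosphorylation.
3. Harvest after 20 minutes. Lower phospho-YAP relative to total, with higher CTGF and CYR61 expression, indicates activation.
4. Test the mechanism, since the decrease should require OXSR1 but not NLK.
5. Verify the direction across 0 to 0.4 M, because results elsewhere are mixed.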